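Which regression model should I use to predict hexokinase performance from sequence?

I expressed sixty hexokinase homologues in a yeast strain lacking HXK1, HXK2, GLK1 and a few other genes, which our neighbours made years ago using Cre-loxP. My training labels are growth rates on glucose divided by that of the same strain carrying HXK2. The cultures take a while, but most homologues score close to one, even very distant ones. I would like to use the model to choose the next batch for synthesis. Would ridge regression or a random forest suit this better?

Check your labels first, because neither model can learn differences the assay has erased. Repeated Cre-loxP editing can leave background damage that limits growth. All adequate kinases, including HXK2, would then hit the same limit and score one, and you would be fitting noise.

Grow the true wild-type parent, your host with empty vector, and your host with HXK2 in the same glucose medium. Take µ as the exponential slope of ln(OD) against time, and compute µ(HXK2 rescue)/µ(wild type). Plasmid burden or expression can explain a modest shortfall. Something like a third, alongside your bunched scores, points toward the host, although there is no firm cutoff.

If it falls that short, delete just the three kinase genes with Cas9 in a healthy parent, keep it on ethanol and glycerol, and cure the guide plasmids. Repeat the controls and remeasure all sixty. Should they still bunch, assay extracts, as growth may be insensitive to their activity.

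Choose a model and order genes once your labels separate strong enzymes from weak ones.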